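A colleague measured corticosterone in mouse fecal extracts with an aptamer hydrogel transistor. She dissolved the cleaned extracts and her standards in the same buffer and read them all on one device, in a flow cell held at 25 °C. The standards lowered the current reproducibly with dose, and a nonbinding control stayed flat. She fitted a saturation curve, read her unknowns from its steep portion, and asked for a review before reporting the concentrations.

Her analysis is sound. Sensors for neutral steroids can mislead when calibrated at one temperature and used at another, because the aptamer's change of shape on binding may disappear or switch direction. Here, standards and extracts passed through the same 25 °C cell, and the standards establish a clear downward response there. Testing other temperatures would not change these answers.

She should go ahead with c = K·S/(Smax − S), where K is her fitted half-saturation concentration and both the current change S and its plateau Smax are negative, then apply her dilution factors.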